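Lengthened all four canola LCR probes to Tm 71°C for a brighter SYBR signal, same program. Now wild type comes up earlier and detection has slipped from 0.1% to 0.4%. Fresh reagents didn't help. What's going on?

My best bet is that the longer probes have increased your wild-type background because the program stayed where it was. Mismatched probes now stay bound long enough to be joined occasionally, and each mistake becomes a perfect template for later cycles. This probably also happens during any hotter hold for the fluorescence read, since the ligase is still active and probes can bind briefly even above their predicted Tm.

The other likely contributor is template-independent ligation. Complementary probes now spend more time as duplexes, which can join end to end, especially if they are blunt. Less likely, the new synthesis carries faulty oligos or a trace of target, which fresh buffer and enzyme wouldn't cure.

First cut the read hold to the shortest your cycler reads reliably, as even ten seconds can matter. Use a melt curve to pick the highest read temperature that keeps the product double-stranded. Then run water, wild type and the 0.1% standard in duplicate across a ligation gradient from your current temperature to about 72°C. Include the old probes at their usual ligation temperature.

- If wild type comes up well before water, it is mismatch ligation. Choose the temperature giving the widest gap between wild type and 0.1%.
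- If water and wild type come up together, suspect template-independent ligation. Along with the higher temperature, try halving the probes, then reducing the ligase.
- If water stays early despite those changes, or is erratic, suspect contamination. Set up away from opened LCR products, and reorder the probes PAGE purified if it follows the stocks.

Also check the product melt. Longer products melt higher, so if your program uses a reduced denaturation temperature, keep it a few degrees above the end of that peak. Hotter ligation may delay every curve, which is fine if the gap grows. Before claiming 0.1% again, confirm that about 20 replicates separate from a similar number of wild-type wells.

If one or two plates don't restore it, go back to the original probes, or shorten one complementary pair to a Tm near 65 to 67°C. Joining needs both neighbours bound, so one short probe per strand should curb it during the read. Your detection limit depends on separation from background, and extra length brightens the background product too. If the old signal was hard to read, try a small SYBR titration instead.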